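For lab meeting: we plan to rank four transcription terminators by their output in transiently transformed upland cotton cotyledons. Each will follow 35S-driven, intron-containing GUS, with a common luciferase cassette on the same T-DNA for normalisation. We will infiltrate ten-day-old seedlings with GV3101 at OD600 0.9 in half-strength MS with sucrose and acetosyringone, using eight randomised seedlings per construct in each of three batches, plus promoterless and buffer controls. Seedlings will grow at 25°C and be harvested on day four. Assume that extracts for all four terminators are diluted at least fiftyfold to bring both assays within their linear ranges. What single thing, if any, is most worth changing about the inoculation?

The usual worry with cotton is that transient expression will be too weak to measure, which would argue for a different strain, a richer induction treatment or a denser inoculum. Your extracts need at least fiftyfold dilution for both assays, even with the weakest terminator, so delivery is already ample. Half-strength MS with sucrose and acetosyringone is evidently doing its job, and switching to the familiar MES and magnesium chloride buffer would solve nothing.

The opposite worry is that OD600 0.9 delivers too much. High T-DNA doses can stress tissue or encourage silencing, and terminators differ in how readily their transcripts trigger it. But 0.9 is an ordinary density for cotyledon infiltration, day four is a normal harvest time, and all four constructs receive the same dose. The need for dilution reflects the sensitivity of the assays and does not show that the cells are saturated. Any protection from silencing is also part of the output you are ranking, so a lower density would give you another test condition without clearly giving you a better one.

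Uneven infiltration could easily exceed the differences between terminators, but luciferase on the same T-DNA tracks delivery, and 24 randomised seedlings per construct across three batches should handle the remaining scatter. Bacterial expression is unlikely to distort the result, because Agrobacterium cannot splice the GUS intron and your promoterless and buffer controls will show the background. Readthrough into the luciferase cassette could affect the ratio, depending on its orientation, but that is a matter of construct design which no change to the inoculation would fix.

I see no risk in the inoculation large enough to justify changing it. Go ahead as planned.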